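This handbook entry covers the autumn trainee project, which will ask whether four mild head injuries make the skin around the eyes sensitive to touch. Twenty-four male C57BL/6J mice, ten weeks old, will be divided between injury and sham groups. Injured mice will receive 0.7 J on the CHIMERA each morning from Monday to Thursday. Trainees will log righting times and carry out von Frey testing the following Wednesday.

1. Anesthetize both groups identically with isoflurane, so that anesthesia cannot explain a difference between them.
2. Use external landmarks to center each midline impact over bregma. This step matters most. Hits there reduce periorbital thresholds by around 0.8 g at six days, but the same hits some 5 mm nearer the nose leave them close to sham values.
3. Ink the piston and record where it marks the head, because the energy setting tells you nothing about the point of contact.
4. Log righting as a measure of unconsciousness only. Either location prolongs it by nearly a minute, so a slow recovery cannot confirm your aim or predict facial sensitivity.
5. Have a trainee who does not know the groups measure periorbital thresholds on Wednesday. This is the direct test of allodynia.
6. When slow righting comes with unchanged thresholds, review the ink records before altering the energy or faulting the filaments, since a forward hit gives exactly that pattern.

Report allodynia when the injured group's thresholds fall below those of the shams.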